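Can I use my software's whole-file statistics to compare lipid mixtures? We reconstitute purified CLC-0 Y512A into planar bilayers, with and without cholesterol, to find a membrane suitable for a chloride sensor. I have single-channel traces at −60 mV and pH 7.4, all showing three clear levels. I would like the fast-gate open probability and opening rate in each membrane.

Whole-file statistics will probably underestimate both, and could make a lipid effect on the slow gate look like an effect on the fast gate. Y512A still inactivates frequently, and some of these closures last under 200 ms, so deleting visible gaps is insufficient.

For each membrane, idealize the trace and plot the cumulative zero-current dwell distribution on semilogarithmic axes. Fit the initial straight part to get τ₀. Discard every zero-current event longer than about 5τ₀, including its time and both bordering transitions. The usual cutoff is about 50 ms, but it is a convention that may not suit your bilayers, so measure τ₀ yourself.

Using the remaining times Tᵢ with i pores open and transition counts Nᵢⱼ, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) and α = (N₀₁ + N₁₂)/(2T₀ + T₁).

Try cutoffs from 4τ₀ to 10τ₀ and report the time excluded. If N₁₂/T₁ stays above α, fit explicit inactivated states. For your next preparation, C212S is likely to be much cleaner.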